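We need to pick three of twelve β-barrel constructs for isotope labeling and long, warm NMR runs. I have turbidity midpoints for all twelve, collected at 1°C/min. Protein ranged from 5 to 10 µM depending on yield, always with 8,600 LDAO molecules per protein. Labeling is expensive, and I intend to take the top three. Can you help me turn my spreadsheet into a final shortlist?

Hold the order, because your ranking may partly reflect yield. Your samples span 1–2% LDAO, and concentrating protein and detergent together can push the midpoint upward. The detergent seems to give more protection than the protein takes away, although micelles are already abundant.

1. Most importantly, remeasure all twelve at identical protein concentration, detergent concentration and ramp. Provisionally use 5 µM, 1% and 1°C/min.
2. Validate that choice with a plentiful construct. Test 5, 10 and 25 µM at 1% LDAO, then 2.5, 5, 10 and 20 µM at your usual ratio. These series can slope in opposite directions, so neither substitutes for the other.
3. Require good folding by circular dichroism, no variable oligomers, complete transitions and locally linear trends.
4. Shortlist from blank-corrected sigmoid midpoints that reproduce across independent refoldings.

Do not correct the spreadsheet with a borrowed slope, since this pattern is established for only one barrel and detergent. Irreversible aggregation midpoints also cannot promise survival during NMR, so incubate unlabeled finalists under the intended conditions before buying isotopes.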